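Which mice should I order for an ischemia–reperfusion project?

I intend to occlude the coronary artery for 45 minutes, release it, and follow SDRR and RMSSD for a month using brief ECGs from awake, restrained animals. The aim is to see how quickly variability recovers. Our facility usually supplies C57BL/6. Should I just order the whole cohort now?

Genetic background can determine whether there is any drop to recover from. After permanent ligation, restrained MerCreMer mice show little change on C57BL/6, but C57BL/6 × 129/Sv hybrids end up roughly 60–80% below unoperated animals. Labs get differing results, and you are adding reperfusion, so order a pilot batch first. Compare SDRR and RMSSD in reperfused and sham C57BL/6 mice using ten-minute ECGs on day 7. If variability clearly drops, order the rest. If it doesn't, with verified infarcts and sufficient numbers, try F1 hybrids against shams, allowing for the roughly 50% loss expected with permanent ligation.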